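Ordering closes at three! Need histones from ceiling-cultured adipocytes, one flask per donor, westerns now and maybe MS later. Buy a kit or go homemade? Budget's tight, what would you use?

Go homemade. Most kits are essentially acid extraction with ready-made buffers, and the standard sulfuric acid prep suits both westerns and MS. Order whatever you lack of sulfuric acid, TCA, acetone, Triton X-100, protease inhibitors, sodium butyrate and low-bind tubes, plus 0.2 µm membrane and a total H3 antibody. The MS reagents can wait.

Rinse the cells gently, then scrape into cold PBS with 0.5% Triton, protease inhibitors and 5 to 10 mM butyrate to preserve acetylation. Leave for ten minutes on ice, check for free nuclei, and spin at 2,000 g for ten minutes. If there's a substantial fat layer, re-extract it, because it traps nuclei. Move the pellet to a clean tube and wash twice without detergent, since Triton interferes with MS.

Extract in 200 µL of 0.2 M sulfuric acid for two to four hours at 4°C, then clear at 16,000 g for ten minutes. Add TCA to the supernatant to 33% and leave on ice for at least an hour, or overnight for small samples. Spin again, wash twice with cold acetone, air-dry briefly and dissolve in 30 to 50 µL of water. Rinse the tube walls as you do, because much of the histone sits there as a film.

If the cells are still mostly fat droplet, isolating nuclei can lose much of the histone, so try scraping and Douncing directly in 0.33 M sulfuric acid. Spin at 250 g for ten minutes, remove the oil and rotate everything else for two hours at 4°C. Clear, ideally at 100,000 g for an hour, then precipitate. The gain is less certain in cultures than in freshly isolated cells, so compare H3 recovery both ways.

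Expect a few micrograms per million cells, and ceiling cultures can be sparse, so try spare flasks before a precious donor. Check the extracts on a 15% Coomassie gel and load 0.5 to 1 µg per western lane. Freeze an MS aliquot at minus 80°C straight away, ideally 5 µg or more.

If yields are tiny and you settle for westerns alone, extract overnight in 50 µL of 0.2 M HCl, neutralize and load directly, which avoids precipitation losses. A column purification kit is worth the money only if your preps stay dirty or your MS core requires one, so you needn't buy it today.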